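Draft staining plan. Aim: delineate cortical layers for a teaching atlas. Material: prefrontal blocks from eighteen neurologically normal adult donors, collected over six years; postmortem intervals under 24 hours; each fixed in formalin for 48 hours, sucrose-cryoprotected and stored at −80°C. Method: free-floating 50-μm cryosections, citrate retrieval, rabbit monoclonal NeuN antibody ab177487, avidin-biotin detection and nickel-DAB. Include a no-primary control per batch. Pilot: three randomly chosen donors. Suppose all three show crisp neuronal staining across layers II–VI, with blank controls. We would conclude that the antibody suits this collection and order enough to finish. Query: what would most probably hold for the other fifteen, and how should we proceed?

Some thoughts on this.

Three successes out of three is modest evidence by itself. If six of the eighteen donors stained badly, I would still draw three good ones about 27% of the time. My confidence therefore has to come mainly from whether anything in this collection varies enough to abolish NeuN staining.

Fixation is my first suspect, because months or years in formalin can severely weaken NeuN immunoreactivity, though results on this differ between labs. But every block had 48 hours, and citrate retrieval suits that modest crosslinking. The six years were spent cryoprotected at −80°C, where chemical change is very slow, so the oldest blocks should behave much like the newest. Postmortem degradation could vary the intensity, though under 24 hours I expect paler neurons at worst in most cases. Neurologically normal donors also make extensive disease-related loss unlikely.

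Could the sections be too thick? At 50 μm, floating with both faces exposed, the antibody has only 25 μm to travel, and the pilot shows that penetration is adequate. The blank controls argue against troublesome endogenous biotin or peroxidase, and each batch will check that again. Sparse staining in layer I is expected, and a thin layer IV in some prefrontal areas would reflect anatomy.

Then I consider how much variation the purpose tolerates. Layers are recognized from the size and packing of thousands of cells. Even a twofold difference in nickel-DAB intensity should leave the boundaries readable, and nobody is comparing counts or optical densities between donors.

I am fairly confident that all or nearly all of the other fifteen will show usable lamination, with some variation in darkness. I would order the antibody and finish the series as planned.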